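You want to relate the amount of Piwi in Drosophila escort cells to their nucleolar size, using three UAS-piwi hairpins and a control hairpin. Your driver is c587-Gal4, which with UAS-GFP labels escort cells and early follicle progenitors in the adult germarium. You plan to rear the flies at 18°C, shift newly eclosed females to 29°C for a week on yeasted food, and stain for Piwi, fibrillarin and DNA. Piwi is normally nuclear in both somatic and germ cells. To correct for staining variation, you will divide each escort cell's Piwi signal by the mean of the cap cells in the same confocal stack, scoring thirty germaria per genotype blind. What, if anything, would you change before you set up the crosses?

The measurement is a ratio, so it reports escort cell Piwi only if the hairpins leave the cap cells alone. The evidence for that is an adult GFP pattern, which shows where Gal4 is active now, but says little about where the hairpin has already been.

The hairpin is first made during development. I expect c587 to be active more broadly in the somatic cells of the larval ovary, including the precursors that supply cap cells as well as escort cells. Rearing at 18°C reduces Gal4 activity without switching it off. Cap cells could therefore inherit small RNAs and a depleted Piwi pool, and because they no longer divide, loaded silencing complexes could persist. After the shift, even driver activity too weak to give obvious GFP might sustain that depletion.

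Any such loss passes straight into the denominator. If escort and cap cell Piwi both fell by seventy percent, the ratio would look normal. Stronger hairpins could appear weaker, and dividing by a nearly blank signal would add noise. Blind scoring and thirty germaria would not remove this bias. Early knockdown could also disturb niche formation and confound the nucleolar measurements.

The hairpin is unlikely to reach the germline, since the driver is somatic and flies show little spread of hairpin silencing between cells. Germ cells may accumulate in an undifferentiated state when escort cells lose Piwi, so averaging all of them would mix different stages. Those touching the cap cells are a more comparable population.

The remaining concerns seem smaller. Three hairpins guard against off-target effects, the control shares the temperature and diet, and a week should allow substantial protein turnover. Follicle progenitors can be excluded by position.

Before crossing, I would add tub-Gal80ts to the driver stock and make the germline stem cell nuclei in each stack the reference. My one check would be a pilot with marked control ovaries stained in the same tube, to confirm that this reference holds steady after knockdown. Cap cell depletion is a risk I have inferred, but I am fairly confident that it is serious enough to justify the change.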